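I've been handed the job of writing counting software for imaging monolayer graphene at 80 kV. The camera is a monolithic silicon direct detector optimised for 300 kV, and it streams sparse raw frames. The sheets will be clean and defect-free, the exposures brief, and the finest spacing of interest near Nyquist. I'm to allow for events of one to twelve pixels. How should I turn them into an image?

Knock-on damage is what everyone asks about, but 80 kV is below the threshold for pristine graphene. My difficulty is recovering a point of arrival from an extended mark. Taking the centre of mass is tempting because it uses all the data, but it assumes that the mark grew evenly around its origin. If the mark grew in one direction, including all of it carries the estimate that way.

An electron that lights twelve pixels has probably wandered sideways or scattered back through the sensor. Centroids could misplace such electrons enough to bury the very spacing we want.

That reasoning doesn't tell me which rule wins. What is known, for one detector model at 120 kV, is that the brightest pixel clearly beats the centroid for events of five or more pixels. Spreading the count uniformly is better yet, as it suppresses high-frequency noise from badly located electrons. At 80 kV on another sensor, I can only suspect the same order.

I'll gain-correct, threshold and group connected pixels, then branch on size. Events below five pixels will get sub-pixel centroids, and larger ones will add 1/N to each of their N pixels. I'll leave the cutoff adjustable, and include centroid and brightest-pixel options for large events. Using one set of frames with fixed drift correction, I'll adopt whichever combination lifts the finest lattice spots furthest above the local noise.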